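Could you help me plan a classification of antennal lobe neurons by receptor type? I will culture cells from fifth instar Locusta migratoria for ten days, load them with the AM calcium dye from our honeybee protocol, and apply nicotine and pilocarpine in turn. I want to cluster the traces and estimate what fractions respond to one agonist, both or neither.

Change the dye first. Several common AM indicators give little usable cytosolic signal in cultured migratory locust neurons, so your "neither" cluster could fill with responsive cells. Cal-520 AM works in cultures like yours.

Wash for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then load with 8 µM Cal-520 AM in that medium for 90 minutes at 30 °C. Finish every recording with 5 µM calcimycin in calcium-containing medium to confirm that the dye reports calcium. Cluster only cells that clearly respond to this ionophore, and count the others separately as unreadable.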